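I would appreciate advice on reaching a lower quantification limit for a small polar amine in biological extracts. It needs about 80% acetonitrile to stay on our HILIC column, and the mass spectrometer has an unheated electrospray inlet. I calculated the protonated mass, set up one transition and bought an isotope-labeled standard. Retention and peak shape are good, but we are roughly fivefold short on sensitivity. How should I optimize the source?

Most people would watch that transition while increasing the nebulizing gas, but one transition cannot tell weak ionization from conversion into another ion. Under your conditions, more gas or faster LC flow can raise total signal while shifting almost all of it to the acetonitrile adduct, 41 units higher.

Take full scans through the column, and log both ions' intensities as you vary those two flows. Then apply strong drying. If the adduct still prevails, stop trying to strip it and use it as the precursor, which could gain you the severalfold improvement you need. Should you have to use [M+H]⁺, reduce both flows.

For the adduct assay, choose skeletal fragments over solvent loss, take area ratios against the labeled standard's adduct, and leave the source settings fixed. Confirm that both precursors agree on slopes, matrix factors and sample results. At your target limit, bias and CV must each be within 20%.

Evidence across compounds and sources is lacking, so keep whichever precursor works better in your extracts.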